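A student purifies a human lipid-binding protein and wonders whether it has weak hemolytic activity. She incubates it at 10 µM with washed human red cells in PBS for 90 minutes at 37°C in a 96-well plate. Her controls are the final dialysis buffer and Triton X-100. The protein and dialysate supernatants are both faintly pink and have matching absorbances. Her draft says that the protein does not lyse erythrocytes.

**1. Does the match justify her sentence?**

No, it shows only that lysis did not exceed dialysate. Cells can lyse in protein-free buffer, and her protein might reduce that loss while adding its own.

**2. What should define 0% lysis?**

She should rerun the plate with an inert protein, such as 10 µM bovine serum albumin (BSA) in that dialysate, so the baseline cells are protected too.

**3. How does she calculate the percentage?**

Using absorbances, she takes 100 × (test − BSA) / (Triton − BSA). If dialysate exceeds BSA, her original zero was too high.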